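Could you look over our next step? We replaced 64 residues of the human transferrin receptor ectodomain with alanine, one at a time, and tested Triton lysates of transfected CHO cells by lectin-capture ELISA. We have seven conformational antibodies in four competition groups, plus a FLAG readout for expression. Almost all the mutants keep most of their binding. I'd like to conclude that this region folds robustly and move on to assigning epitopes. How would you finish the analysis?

Before concluding that, stain fixed, permeabilized cells with all seven antibodies and read them by flow cytometry. Include your apparently healthy mutants, since those are the calls at risk. A region can show many times more folding flags on cells than in lysates, possibly because extraction and capture alter epitope exposure or select certain molecules.

Get both assays into their linear ranges, with wild-type flow signal above fivefold background. Express binding as 100 × (mutant − mock)/(wild type − mock), and exclude mutants with FLAG below about 40%. In each format, flag those with all seven antibodies below 50%.

Compare the flags by residue and structural region, replicate discrepancies, and test surface delivery for those that persist. Neither assay is definitive, and the evidence is too narrow to predict whether yours will disagree.

Then map epitopes among unflagged mutants, requiring under 25% for the test antibody and over 75% for noncompetitors, and check candidates against the structure. Without the cell data, describe binding to solubilized, lectin-captured receptor and leave robustness undecided.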